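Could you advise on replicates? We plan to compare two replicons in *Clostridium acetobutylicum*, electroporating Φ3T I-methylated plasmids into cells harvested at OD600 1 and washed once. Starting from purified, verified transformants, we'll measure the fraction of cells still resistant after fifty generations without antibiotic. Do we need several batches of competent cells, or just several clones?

Several clones will do. Restriction might be the first concern, but your methylation covers it.

Your harvest is late, and recipient age can strongly affect measurements that count DNA entry. A larger culture taken at OD600 0.2–0.25 and washed twice can transform far better, although experience is mixed and anyone needing high yields should check it locally.

You may well get fewer colonies than you could. But your measurement starts from established clones, and the number of their neighbours that failed to transform appears nowhere in it. Prepare one batch as usual, take four independent clones per replicon and passage them in parallel. Compare counts with and without antibiotic at the start and end, treating each clone as one replicate.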